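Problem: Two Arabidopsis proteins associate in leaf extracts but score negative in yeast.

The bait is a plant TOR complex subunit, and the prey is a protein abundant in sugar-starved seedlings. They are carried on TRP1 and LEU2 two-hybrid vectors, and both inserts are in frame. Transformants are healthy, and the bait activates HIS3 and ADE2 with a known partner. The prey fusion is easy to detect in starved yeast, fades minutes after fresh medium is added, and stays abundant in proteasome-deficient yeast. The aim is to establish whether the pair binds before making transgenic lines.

Likely cause: Fed yeast sends the plant prey to the proteasome. Selection plates keep the cells fed, so a real partner can look inactive.

Remedy: Put a proteasome inhibitor in the agar. Trying to silence the nutrient signal with rapamycin is a poorer first choice, because colonies need TORC1 activity and a dose mild enough for growth may not protect the prey. MG-132 acts after the protein has been marked, and your usual reporter strain can grow in its presence.

1. Make a 15 mM stock of MG-132 (7.1 mg/mL) in DMSO.
2. Autoclave three synthetic dextrose agars: −Leu/−Trp, −Leu/−Trp/−His and −Leu/−Trp/−Ade. Selecting for both reporters together can lose a faint interaction.
3. At about 55°C, stir in 5 mL of stock and 0.3 mL of 10% SDS per liter. The final concentrations are 75 µM MG-132, 0.003% SDS and 0.5% DMSO. Do not omit the SDS, which helps the inhibitor enter the cells.
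4. Prepare a second set containing DMSO and SDS alone.
5. Adjust cultures to an OD600 of 1. Spot a tenfold series of the test pair, the bait with its known partner, and the bait with a negative control prey onto each plate.
6. Incubate for three days at 30°C.

Interpretation: The pair is positive if it beats the negative control on one selective plate and the two grow similarly on −Leu/−Trp. Growth that depends on MG-132 fits the idea that turnover concealed binding. Back it up with purified proteins, since the inhibitor affects many cellular proteins.

If trouble persists: These amounts rest on limited evidence and may need adjusting for a plant prey. When controls struggle, consult the drug-free set and use less MG-132 if it is to blame. Before accepting a negative, blot to verify that treatment increased the prey. Do not expect these plates to fix weak expression, vacuolar breakdown or a badly oriented fusion.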